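A hearing researcher would expect a brain following a pulsing tone to respond at the tone's central frequency. But some healthy listeners show a detectable response only at a weaker side frequency, possibly because they encode sound differently. Test only for the typical response, and you miss real responders.

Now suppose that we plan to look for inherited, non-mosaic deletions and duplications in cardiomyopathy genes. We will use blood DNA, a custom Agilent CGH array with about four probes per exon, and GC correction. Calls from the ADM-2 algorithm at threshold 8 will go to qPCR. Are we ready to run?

Again a single test decides who gets examined, and whatever is real but lacks the favoured property disappears. ADM-2 favours length as well as amplitude, so our overlooked listeners are the single-exon variants. They often only just pass 6, whereas a shallow artifact across fifty probes can pass 8. We could lose half our true calls for a list that is scarcely cleaner, and qPCR would never see the missing ones.

So change the plan. With listeners you add frequencies, but here you lower the bar and then ask about amplitude. Use threshold 6, down to two probes. Keep calls in which a third of the probes, and two if there are only three, reach a log2 ratio of +0.5 or −0.8. Then look through every profile yourselves before ordering primers.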